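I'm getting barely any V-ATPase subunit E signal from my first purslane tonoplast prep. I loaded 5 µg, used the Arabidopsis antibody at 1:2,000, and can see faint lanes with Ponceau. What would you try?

I'd first load 15 to 20 µg and use the antibody at 1:1,000 overnight at 4 °C. Faint Ponceau staining is normal at 5 µg, so the prep may be fine. Run Arabidopsis microsomes and your starting purslane microsomes alongside, and look around 26 to 31 kDa.

If Arabidopsis is weak too, check the transfer, secondary antibody and substrate. If only Arabidopsis works, suspect poor cross-reactivity and try an antibody against subunit A or V-PPase.

If purslane microsomes beat your tonoplast, blot the other gradient fractions and pellet, as you may have collected the wrong band. Tonoplast from a succulent halophyte can sink through the usual 22% sucrose step, though purslane's may not. If the signal lies deeper, set your steps either side of it. Good V-PPase signal with little E would instead suggest that this peripheral subunit has washed off, so avoid carbonate and high salt. Purslane can be acidic, so check that your next homogenate stays above pH 7.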